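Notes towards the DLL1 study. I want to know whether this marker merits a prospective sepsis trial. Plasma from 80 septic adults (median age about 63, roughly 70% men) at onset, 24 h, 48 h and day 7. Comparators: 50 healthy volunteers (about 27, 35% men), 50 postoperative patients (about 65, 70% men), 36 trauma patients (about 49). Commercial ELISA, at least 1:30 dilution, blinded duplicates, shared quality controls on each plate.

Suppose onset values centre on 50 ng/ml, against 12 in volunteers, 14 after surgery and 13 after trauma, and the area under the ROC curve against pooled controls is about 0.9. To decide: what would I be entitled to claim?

Let's start with what the ELISA sees, which is soluble DLL1 shed into plasma. Interfering antibodies or matrix effects could add or mask signal, but at a dilution of 1:30 or more they are unlikely to produce a fourfold group difference.

Now suppose sepsis did nothing and age or sex drove the level. We would expect our postoperative patients, who match the septic group on both, to sit near 50 ng/ml. They sit at 14, against 12 in young volunteers and 13 after trauma. Demographics and tissue injury therefore seem to contribute about 2 ng/ml to a gap of 38.

What else could raise it? Reduced renal clearance or organ failure might contribute, and our comparators may be less ill. We should check against creatinine and severity scores, since this limits how specific to infection we can call the marker.

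We can claim that DLL1 is markedly raised at sepsis onset and separates these patients well from healthy, surgical and trauma controls, with age and sex an implausible explanation. That merits a prospective trial. We should report the ROC area for each comparator and treat 0.9 as a case-control figure, probably optimistic for patients with suspected sepsis, including those with noninfectious organ failure.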